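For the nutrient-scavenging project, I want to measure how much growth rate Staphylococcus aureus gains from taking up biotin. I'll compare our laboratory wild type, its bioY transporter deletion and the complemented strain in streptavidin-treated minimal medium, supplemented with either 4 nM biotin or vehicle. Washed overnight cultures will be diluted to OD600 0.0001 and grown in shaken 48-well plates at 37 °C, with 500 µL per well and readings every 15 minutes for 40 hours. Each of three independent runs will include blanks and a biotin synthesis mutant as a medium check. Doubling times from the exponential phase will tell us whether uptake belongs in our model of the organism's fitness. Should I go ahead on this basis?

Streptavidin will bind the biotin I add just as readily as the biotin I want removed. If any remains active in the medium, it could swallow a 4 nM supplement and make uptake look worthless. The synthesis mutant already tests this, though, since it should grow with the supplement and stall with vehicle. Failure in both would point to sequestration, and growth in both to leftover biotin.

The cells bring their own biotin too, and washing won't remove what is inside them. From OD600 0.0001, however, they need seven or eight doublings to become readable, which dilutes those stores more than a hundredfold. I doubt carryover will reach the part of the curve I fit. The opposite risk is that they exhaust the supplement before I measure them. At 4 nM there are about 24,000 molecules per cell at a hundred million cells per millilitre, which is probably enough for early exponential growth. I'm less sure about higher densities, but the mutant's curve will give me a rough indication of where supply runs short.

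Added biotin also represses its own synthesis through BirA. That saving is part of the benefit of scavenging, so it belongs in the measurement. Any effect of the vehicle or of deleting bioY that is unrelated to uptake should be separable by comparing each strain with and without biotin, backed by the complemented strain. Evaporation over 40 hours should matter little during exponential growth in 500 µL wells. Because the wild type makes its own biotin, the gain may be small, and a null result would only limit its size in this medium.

All those controls show that the assay works, which leaves me asking whether I have chosen conditions where making biotin holds the cells back. Uptake can only speed growth if it relieves a limit, and I picked 37 °C simply because growth is good there. No calculation would tell me which temperature exposes the limit. Limited experimental evidence suggests that wild-type S. aureus may gain nothing from biotin at 37 °C while growing markedly faster with it near 30 °C. Not every laboratory sees the same thing, so our own cultures have to confirm it.

I'll therefore add a 30 °C plate to each of the three runs, keeping the inoculum, supplement and synthesis mutant unchanged. With doubling times possibly near four hours, I'll keep reading until the unsupplemented wells have a usable exponential phase. The model will get the wild type's response minus the deletion's for each temperature separately, with the medium stated.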